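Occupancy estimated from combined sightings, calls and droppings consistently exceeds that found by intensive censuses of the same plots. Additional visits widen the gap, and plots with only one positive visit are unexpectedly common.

This pattern points most strongly to false positives. A standard occupancy model treats every detection as true, so each extra visit gives an empty plot another chance to be wrongly scored as occupied. The resulting single positives also lower estimated detection, inflating occupancy further.

Give sightings, calls and droppings their own true and false detection probabilities, since each goes wrong differently. To make these estimable, grade each record as certain or uncertain by fixed rules. One type can supply both: unmistakably fresh droppings of the right species can confirm presence, while others may be old. Certain records must never be wrong, so check by refitting with stricter rules.

There are three causes worth considering, in this order:

1. Some records are false: old droppings judged fresh, outside calls placed inside a small plot, or sign from a similar species. Fit the model above in JAGS, or start with a simpler pooled version using occuFP in R's unmarked. Verify species in a sample using recordings, photographs or DNA from droppings, and check age and location too, because these models are fragile without some confirmed records.
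2. The records are right but the animals aren't resident. Visitors pass through and their droppings persist, so the survey measures use while the census measures residence. To limit both problems, count only calls located inside the plot, clear droppings beforehand and at each visit, and keep visits within a short window around the census.
3. The census misses real but elusive occupants. This is less likely if it is truly intensive, but cameras or recorders on disputed plots would reveal regular presence. In that case, allow for uneven detection with covariates or a Royle-Nichols model, and stop treating the census as complete.

The quickest test uses data you already have. List the evidence type and observer behind each single positive on plots the census found empty, then refit with sightings alone, sightings plus calls, and sightings plus droppings. If the gap appears when one type is added, that is your main suspect. Clustering under one observer suggests misidentification, while records beside occupied plots suggest carrying calls or visitors.

Avoid simply deleting all single positives, since some are real and removing them biases detection upwards. If the records can't be separated or verified, use the censused plots as sites of known status to estimate the false-positive rate. Next season, give each evidence type its own column, grade records in the field and spend spare effort on confirmation before adding visits.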